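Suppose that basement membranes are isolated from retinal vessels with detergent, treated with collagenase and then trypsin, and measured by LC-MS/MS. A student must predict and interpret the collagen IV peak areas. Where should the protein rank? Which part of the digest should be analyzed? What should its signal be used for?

Collagen IV remains a leading component by peak area in whole digests of these membranes.

**Where should it rank?** It should rank near the top, though not necessarily first. Predicting a minor hit because collagenase cleaves it underestimates its signal.

**Which part should be analyzed?** All of it should be, since throwing away the collagenase supernatant throws away released collagen IV.

**What should the signal be used for?** Its share of matrix peak area may understate true content. Establish the share and chain ratio in a pilot, then use a strong signal to compare identically prepared samples.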